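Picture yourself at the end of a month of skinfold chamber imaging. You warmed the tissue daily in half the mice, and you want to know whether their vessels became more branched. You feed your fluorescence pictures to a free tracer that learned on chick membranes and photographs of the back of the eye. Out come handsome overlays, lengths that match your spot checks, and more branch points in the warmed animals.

Where would you look for mistakes? Most of you will say the dim capillaries. Go to the fattest vessel instead. The tracer may have drawn a ladder inside it, and every rung buys two junctions for almost no length. That is how a handsome picture with the right length can carry up to about ten times too many branches. And what does warmth do? It widens vessels.

So choose your rule on capillaries, and pull the thickest stretches from both groups, plus some fine vessels. One person marks the forks on the bare images. Only then do you reveal the tracing, up close. You want a single line down each vessel and a single dot at each fork. Keep separate scores for ladders, repeated dots, dirt and overlooked branches.

Now divide machine by human, region by region, for counts and for length. Plot human minus machine against their average. Heading downhill? Your excess is growing.

If false forks abound, or differ between groups, count manually, retrain, or validate length and report that. Please don't just divide by ten. That figure has little evidence behind it, and your ratio may be quite different.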